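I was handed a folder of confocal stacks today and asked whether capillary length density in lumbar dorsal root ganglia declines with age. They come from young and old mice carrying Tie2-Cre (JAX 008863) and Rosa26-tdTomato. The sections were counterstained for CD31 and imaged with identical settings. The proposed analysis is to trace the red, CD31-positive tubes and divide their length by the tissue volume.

An endothelial Cre in a sensory ganglion makes me stop and read the genotype. Constitutive Cdh5-Cre, JAX 033055, labels nearly every lumbar dorsal root and nodose neuron, though it leaves stellate sympathetic neurons alone. The suspected reason is fleeting promoter activity during development, which would remove the stop cassette for good. That rests on limited evidence, but with those mice I would count reporter-positive NeuN cells first and worry about axons resembling capillaries.

These animals carry Tie2-Cre 008863, which spares dorsal root ganglion neurons. It is the very driver I would have switched to, so that problem does not apply, and I have no reason to request another cross.

I will run the analysis as proposed. Tie2-Cre marks blood lineages, but tracing CD31-positive tubes already leaves out scattered macrophages. I will hide the age labels, outline the tissue in each stack, trace the capillaries and divide total length by sampled volume. Then I will average the stacks within each mouse and compare the ages, treating each animal as one replicate.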